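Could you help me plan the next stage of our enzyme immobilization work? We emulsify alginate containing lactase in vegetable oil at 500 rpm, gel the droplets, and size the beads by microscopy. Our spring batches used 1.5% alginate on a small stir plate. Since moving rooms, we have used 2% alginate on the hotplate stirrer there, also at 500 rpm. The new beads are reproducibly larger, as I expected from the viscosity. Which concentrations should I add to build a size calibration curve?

Remake the 1.5% beads on your current stirrer before adding any concentrations. Alginate and instrument changed together, so your data cannot separate them, however well the trend fits theory.

With stirred polymer particles, two models at one nominal speed can differ by something like a third in mean diameter. The evidence is narrow and may not transfer to alginate in oil, which is why you need a direct check. Reproducibility does not supply one, as a stirrer biases all its batches alike. Neither does estimating that the necessary speed error is too large to believe.

1. Prepare three independent 1.5% batches with your present vessel, bar, oil and volumes, and measure at least 200 beads.
2. Compare their log batch means with those at 2%. This estimates the alginate effect on fixed hardware.
3. Compare them with the spring batches. A gap here points to the stirrer or something else that changed with the move.
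4. Build the whole curve on the current unit, leaving out the spring data, and repeat your reference batches whenever equipment changes.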